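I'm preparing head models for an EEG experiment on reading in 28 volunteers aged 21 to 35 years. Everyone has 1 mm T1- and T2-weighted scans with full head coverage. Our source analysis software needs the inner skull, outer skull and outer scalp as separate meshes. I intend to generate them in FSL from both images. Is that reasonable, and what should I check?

Your volunteers are adults, and mature heads are what FSL Betsurf was designed for, so go ahead with both images. The concern about adding T2 arises when extracting the outer scalp of newborns, where it can worsen the fit, possibly because their thin scalp shows poorly on that contrast. That gives you no reason to discard it here. In adults, T2 helps locate the inner skull, because cerebrospinal fluid is bright against dark bone, whereas both look dark on T1.

For each person, run `bet T1.nii.gz subject -A2 T2.nii.gz`. This performs the brain extraction and registrations, then calls Betsurf to estimate the three surfaces. Confirm that the two images are well aligned, and overlay the outlines on the anatomy in all three planes. Look particularly at the frontal sinuses and skull base, where air and bone are hard to distinguish.

Make sure the meshes are closed, correctly nested and free of intersections. Then reduce them to the density your software expects, register the electrodes, assign conductivities and compute the forward model as usual.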